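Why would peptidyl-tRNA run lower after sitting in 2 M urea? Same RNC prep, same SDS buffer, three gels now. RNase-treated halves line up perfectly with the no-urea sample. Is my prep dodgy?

Your prep is probably fine. On low-pH Bis-Tris gels, peptidyl-tRNA can run faster after incubation at intermediate urea concentrations, despite the SDS. Since the RNase-treated halves line up, the polypeptide looks intact and the shift depends on the tRNA, so don't read it as proteolysis or protein unfolding. Altered RNA structure or ribosome disassembly might explain it, but the cause isn't established. Box the band where it runs in each lane, and quantification should be fine as long as the species stay resolved.

If the lower band sits exactly with the RNase-treated chain, though, you have lost essentially the whole tRNA, through digestion or ester hydrolysis. Smearing or progressive loss suggests clipping: E. coli ribosomes from extracts often carry RNase I, which becomes active when they are disrupted.

If in doubt, run no urea, urea added after the SDS buffer, and your usual incubation with and without an inhibitor that covers RNase I, such as SUPERase-In (ordinary placental inhibitor doesn't). Include an RNase-treated lane. A shift that appears immediately suggests a loading effect, so match the urea in all samples before loading. One that needs incubation and survives inhibitor fits the mobility change above. One blocked by inhibitor is nuclease.

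In that last case, keep the inhibitor in, use fresh RNase-free urea, hold magnesium at 10 to 15 mM and shorten the incubation. Staying near pH 7 and not boiling will protect the ester. If clipping persists, salt-wash the complexes or use an RNase I-deficient source.

Either way, check that the chain still pellets with ribosomes in 2 M urea before treating it as ribosome-bound, since a surviving peptidyl-tRNA band doesn't prove that.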